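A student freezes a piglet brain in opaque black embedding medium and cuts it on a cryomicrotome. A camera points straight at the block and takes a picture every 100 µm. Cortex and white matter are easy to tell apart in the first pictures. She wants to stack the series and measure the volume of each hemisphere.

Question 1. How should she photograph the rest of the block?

She should keep photographing it face-on under even light. She should lock focus, exposure and white balance, photograph a grid in the cutting plane for scale, and clear frost and debris before each frame.

Question 2. When would a more elaborate arrangement be needed, and is it needed here?

It is needed with paraffin, because buried tissue shows through translucent wax. The camera and light then go on opposite sides, about 57° from the normal, with a polarizer passing s-polarized light. The lamp is shifted a few degrees off the mirror position so that knife marks do not overwhelm the anatomy. Her medium is opaque and already hides the tissue beneath it, so tilting the camera would add foreshortening without a clear benefit.

Question 3. How does she obtain and check the volumes?

She aligns the frames, outlines each hemisphere, and multiplies the summed areas in square millimeters by the 0.1 mm spacing. She then views the stack from the side to confirm that its outlines run continuously, without jumps or smearing.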